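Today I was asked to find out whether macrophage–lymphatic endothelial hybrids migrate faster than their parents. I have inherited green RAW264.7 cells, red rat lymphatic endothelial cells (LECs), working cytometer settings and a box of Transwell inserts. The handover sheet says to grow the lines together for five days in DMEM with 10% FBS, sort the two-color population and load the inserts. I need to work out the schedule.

Everything depends on having enough real hybrids, and that medium will give me hardly any. Taking serum away should raise the double-positive fraction more than tenfold, so I will fix that before scaling up.

I'll seed macrophages and LECs at 1:2.5 in 5% FBS, close enough to touch. After a night to attach, they get three washes with calcium- and magnesium-free DPBS, then five days in low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. I won't add serum or endothelial growth factors.

I can't assume every LEC line responds, so I'll first follow a small plate daily beside a 10% FBS control. Double-positive cells as a percentage of all live, single red cells, together with total recovery, will tell me how many plates I need.

Macrophages that have swallowed dying LECs could contaminate my sort. I'll check starved monocultures for death, mix monocultures at harvest for background, and look for shared cytoplasmic color and multiple intact nuclei. Both parents must undergo the same starvation and sorting before I compare migration.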